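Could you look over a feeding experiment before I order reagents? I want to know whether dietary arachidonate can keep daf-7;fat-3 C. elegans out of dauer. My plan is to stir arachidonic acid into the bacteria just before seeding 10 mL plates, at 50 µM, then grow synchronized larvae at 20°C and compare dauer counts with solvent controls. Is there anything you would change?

Dauer counts in this assay depend on the chemical form of the supplement. At 50 µM in the food, methyl arachidonate reduces dauer formation in this strain, whereas free arachidonic acid gives no detectable rescue. Your plan would therefore make an effective lipid look irrelevant.

Prepare methyl arachidonate at 100 mM in ethanol, which is 31.9 mg/mL. Calculated over the agar volume, each plate needs 0.5 µmol, so mix 5 µL into its bacteria immediately before seeding. Give the control plates 5 µL of ethanol. Hold cholesterol at 13 µM, because ten times that amount partly rescues these worms by itself. Add 80–100 L1 larvae per plate and count dauers after 72 hours at 20°C.

Include plates with 90 nM Δ7-dafachronic acid. They confirm that the arrest can be rescued, but tell you nothing about arachidonate uptake. Should the ester fail, vary its dose and measure the lipid or its products in washed worms before dismissing it. For this experiment, order methyl arachidonate.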